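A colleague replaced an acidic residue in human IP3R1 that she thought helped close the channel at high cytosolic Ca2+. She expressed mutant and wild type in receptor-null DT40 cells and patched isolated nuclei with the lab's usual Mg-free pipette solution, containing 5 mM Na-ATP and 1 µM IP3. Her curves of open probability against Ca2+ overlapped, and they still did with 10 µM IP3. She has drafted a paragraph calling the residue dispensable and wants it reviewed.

The conclusion is premature because every recording used saturating free ATP. Free ATP tunes this receptor's Ca2+ sensitivity with an EC50 of about 150 µM. At 5 mM without Mg2+, a mutant with defective inhibition can shut down just like wild type. Raising IP3 does not remove that masking, so her second series offers little reassurance.

She should make her main comparison at 100 µM Na-ATP and 1 µM IP3, still without Mg2+. Peak activity should barely fall, but the curve will move rightward. She therefore needs 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, with most replicates where wild-type activity declines. Each solution needs a suitable chelator and a fresh calculation and measurement of free Ca2+, since so little ATP buffers it poorly.

Higher mutant open probability on the falling limb, with unchanged activation, would indicate weakened inhibition. Her 5 mM recordings remain useful as the second condition. Evidence for masking is limited to one site, and comparing both ATP levels will show whether her residue behaves that way.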